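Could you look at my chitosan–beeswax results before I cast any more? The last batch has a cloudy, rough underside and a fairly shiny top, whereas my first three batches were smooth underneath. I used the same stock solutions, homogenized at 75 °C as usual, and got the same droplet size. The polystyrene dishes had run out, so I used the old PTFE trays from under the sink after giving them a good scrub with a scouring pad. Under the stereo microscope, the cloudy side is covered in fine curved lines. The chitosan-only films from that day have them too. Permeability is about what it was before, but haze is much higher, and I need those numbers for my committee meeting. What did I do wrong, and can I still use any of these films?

The films have almost certainly copied scratches in the PTFE, most likely left by the scouring pad. PTFE is soft, and a cast film reproduces its surface faithfully, so the grooves scatter light. The curved lines on your chitosan-only films point firmly to the trays, and the unchanged droplet size and permeability suggest your formulation is fine.

To confirm it, look for matching lines on a tray under the stereo microscope. Then put a drop of immersion oil or glycerol on the cloudy side of an offcut and add a coverslip. The liquid fills the grooves, so the chitosan-only film should turn nearly clear, while the beeswax film keeps the cloudiness due to its wax.

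You can keep the permeability results, with the change of casting surface noted, and use the films for bulk measurements such as moisture content, solubility and DSC. Leave them out of comparisons of haze, opacity, gloss and underside contact angle, and be cautious with tensile tests because grooves can start tears. Subtracting the control's haze won't give a reliable correction, since the scratches vary from place to place.

For the committee, report haze from your first three batches, measuring leftover pieces if necessary. If you need this batch too, borrow or order the same polystyrene dishes and recast it with its controls, keeping the mass of solution per unit area and the drying conditions the same. Allow time for drying plus your usual conditioning, typically 48 hours at about 50% RH. Smooth PET sheet fixed to level glass is a reasonable substitute, but check release and haze with a chitosan-only film first. Chitosan can stick stubbornly to bare glass, and even new PTFE often leaves a matte finish.

If there's no time to recast, measure old and new films sandwiched in oil between slides, against an oil-only sandwich, and present that separately as internal haze.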